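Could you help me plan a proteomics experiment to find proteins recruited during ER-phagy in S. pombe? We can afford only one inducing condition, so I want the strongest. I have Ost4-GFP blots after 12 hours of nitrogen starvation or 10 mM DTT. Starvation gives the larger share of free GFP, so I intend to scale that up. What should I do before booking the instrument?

Revisit your choice of inducer first. Free GFP appears only when vacuolar proteases cut the reporter, and DTT can inhibit them. It could be capturing more ER while giving the fainter band. Another cleavage reporter would share that bias.

1. Split an fsc1Δ culture, in which autophagosomes fail to fuse with vacuoles, into untreated, 10 mM DTT and nitrogen-free flasks for 12 hours.
2. Fix with 1% glutaraldehyde and 4% potassium permanganate for thin-section electron microscopy.
3. Score double rings, meaning autophagosomes enclosing a membrane ring, per cell in more than 50 consistently selected cells per condition. Total autophagosomes would include bulk autophagy.
4. Repeat in fsc1Δ yep1Δ, since ER origin is inferred from appearance. This deletion's selectivity is disputed, so losing double rings supports specificity only if ordinary autophagosomes persist.
5. Image your original strain with Cpy1-mCherry. Calculate background-corrected vacuolar GFP over whole-cell GFP, minus the untreated value, as a rough, pH-sensitive delivery estimate.

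Scale up whichever treatment leads in capture and delivery. Evidence for a reversed ranking is thin, so let these measurements decide at your dose and time.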